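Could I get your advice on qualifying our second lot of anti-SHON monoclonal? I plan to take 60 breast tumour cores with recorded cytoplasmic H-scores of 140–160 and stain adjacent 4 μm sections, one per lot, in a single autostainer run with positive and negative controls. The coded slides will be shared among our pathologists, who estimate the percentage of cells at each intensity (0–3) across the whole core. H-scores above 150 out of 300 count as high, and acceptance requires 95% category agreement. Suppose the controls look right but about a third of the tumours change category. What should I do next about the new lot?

A SHON molecule in either section experiences the same fixation, retrieval, incubation times and chromogen. Apart from small differences between adjacent sections, only the antibody lot changes. Once the stain is deposited it is stable, but its intensity must then be judged by eye, possibly by different pathologists.

That last step matters because every tumour lies within 10 points of the cutoff. Calling just 15% of cells moderate instead of weak adds 15 points, and differences of roughly 10 to 30 points between readers or sessions are plausible. Identical lots could therefore disagree on a third of these cores, approaching half if noise dominates. The 95% criterion is effectively unreachable, and clear positive and negative controls would not reveal this.

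The new lot should be held, neither rejected nor accepted on this result. First have the existing slides rescored blind, with the same reader for each pair and repeat readings of the old-lot slides, or measure them by image analysis. Mostly one-way changes or a consistent paired H-score shift would suggest a lot difference, whereas balanced changes matching same-slide disagreement would indicate scoring noise, the likelier explanation. Then qualify the lot on cores spanning the full range, with a preset limit on paired score differences and category agreement judged away from the cutoff.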